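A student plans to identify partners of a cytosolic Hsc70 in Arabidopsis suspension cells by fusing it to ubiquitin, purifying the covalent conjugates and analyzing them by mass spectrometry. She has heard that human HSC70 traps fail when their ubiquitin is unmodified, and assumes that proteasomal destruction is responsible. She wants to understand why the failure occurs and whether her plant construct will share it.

**1. What is the effect, and does it prove her explanation?**

In human U2OS cells, HSC70 gives hardly any significant partners with wild-type ubiquitin and hundreds or more with the K48R mutant. Chains growing from lysine 48 might deliver the bait and its catch to the proteasome. Partner counts cannot demonstrate that, however, since a fusion that expressed or conjugated badly would also give a short list.

**2. Can she predict the plant result from sequence similarity?**

No. Human HSP70 is 85% identical to HSC70, yet works with either ubiquitin in the same cells. Her bait differs in both sequence and host, so it may or may not be affected.

**3. What should she do before the main experiment?**

She should express K48R and wild-type fusions in parallel, each with a matching control lacking the two terminal glycines (ΔGG). She should blot for bait abundance and conjugate ladders, then test small purifications for known partners. Wild type is acceptable only if it enriches those partners over its control about as strongly as K48R does. She should make all four constructs, with K48R as her lead candidate.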